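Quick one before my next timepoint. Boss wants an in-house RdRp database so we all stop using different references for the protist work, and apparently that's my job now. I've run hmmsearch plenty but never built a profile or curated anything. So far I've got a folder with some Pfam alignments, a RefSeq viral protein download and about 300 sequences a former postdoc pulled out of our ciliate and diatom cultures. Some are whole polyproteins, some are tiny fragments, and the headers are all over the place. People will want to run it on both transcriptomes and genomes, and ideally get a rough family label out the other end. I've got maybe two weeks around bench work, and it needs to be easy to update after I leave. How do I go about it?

I'd build on a published RdRp collection and add your 300 sequences, since curating from scratch would take months. Aim for an HMM library for detection, a labelled DIAMOND database for rough taxonomy, and one script that runs both.

- Spend the first two days trying RdRp-Scan and NeoRdRp on your sequences, and adopt one. Use it to extract the RefSeq RdRps, taking families from the ICTV Virus Metadata Resource. Keep the published sequences too, because RefSeq covers protist viruses poorly.
- Check your Pfam alignments before adding them. PF05919 and PF00680 have included reverse transcriptase (RT) relatives, so they can match retroelements even at strict cutoffs. Build a tree of each with known RdRps and RTs, and if your version is mixed, make a profile from each group. Have the script keep hits scoring higher against RdRp than RT and flag near ties.
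- Next, give everything a stable ID and a metadata row recording the original header, source, culture, completeness and taxonomy. Contact the postdoc now about any cryptic names.
- Finish week one by trimming polyproteins to the RdRp domain, using HMM envelope coordinates plus about 50 residues each side. Check motifs A, B and C with palm_annot, and remove any RTs among the inherited 300. Keep sequences under about 200 residues or missing motifs searchable, but out of profile building.
- In week two, build profiles only for your groups that existing ones detect poorly. Remove redundancy at 90% with CD-HIT, cluster at roughly 30 to 40% identity with MMseqs2, and align groups of five or more with MAFFT L-INS-i. Inspect each alignment, then run hmmbuild.
- Test on held-out viruses, with well-characterised host proteins and held-out RTs as negatives, and use the scores to define a near tie. Start at an E-value of 1e-5 and fix -Z so runs are comparable.

Make the genetic code a script option, since many ciliates need table 6 and mitoviruses often need table 4. For genomes, add frameshift-aware DIAMOND blastx to catch decayed copies, and flag hits as possibly endogenous. Check final candidates against nr and drop strong RT matches. Don't reject matches to hypothetical host proteins, since some are unlabelled RdRps.

As a starting rule, report a family when the best hits agree at over 40% identity across most of the domain. Call the rest unclassified, list their nearest hit, and build a tree, with RTs included, for any that matter.

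Keep the inputs, metadata, pinned software versions and a single rebuild command in a lab-owned Git repository with numbered releases. Save the last afternoon for a colleague to add a sequence using only your README.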